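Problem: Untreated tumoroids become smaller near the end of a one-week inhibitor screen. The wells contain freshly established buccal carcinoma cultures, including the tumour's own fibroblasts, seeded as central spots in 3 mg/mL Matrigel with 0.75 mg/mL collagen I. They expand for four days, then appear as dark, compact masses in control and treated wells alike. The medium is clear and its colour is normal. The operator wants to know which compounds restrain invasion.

Diagnosis: Shrinkage in controls at this stage points to fibroblasts contracting the collagen-containing matrix. Examine the gel margin for detachment. Once it has retracted, area no longer measures invasion, and normalising to controls will not repair the screen.

Corrective action: Repeat with two changes made together.

First, omit collagen I entirely, as no concentration is known to be safe. Use 30 µL of 4 mg/mL Matrigel per well of a 96-well plate, allow two hours for gelling, and apply 5,000 cells as one 5 µL surface spot.

Second, restore the invasive stimulus by feeding one part complete Endothelial Cell Growth Medium 2 to one part fibroblast-conditioned medium. Obtain this from 80–90% confluent cancer-associated fibroblasts kept in DMEM/F12 with 10% fetal bovine serum, and centrifuge and filter it (0.22 µm) before use. Plain serum medium on Matrigel tends to leave tumoroids small and non-invasive.

Before rescreening: Experience with this fix is limited. Confirm that drug-free wells of each isolate invade, retain tumour cells and fibroblasts, and keep an intact gel for the whole week.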